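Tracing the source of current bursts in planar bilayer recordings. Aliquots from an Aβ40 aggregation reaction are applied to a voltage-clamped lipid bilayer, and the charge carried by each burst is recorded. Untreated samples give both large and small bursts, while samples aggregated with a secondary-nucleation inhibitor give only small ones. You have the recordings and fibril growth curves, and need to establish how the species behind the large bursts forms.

Do not label the large bursts secondary, even provisionally. Blocking fibril surfaces should leave primary production running, so a loss greater than the fibril kinetics predict suggests that the inhibitor also neutralises finished oligomers. A primary product can then be silenced while the true secondary product is only reduced.

1. Record aliquots from early lag to plateau at several monomer concentrations. Compare treated and untreated reactions at their respective half-times.
2. Convert burst charge to ions per event, n. Build normalised histograms A and B from stages where each population dominates, then fit H(n,t) = a(t)A(n) + b(t)B(n) for the counts a and b. Inspect residuals, and dilute until bursts rarely overlap to confirm that the shapes hold.
3. Compare each count with fibril mass M. A substantial rise ahead of M points to primary formation. Fit dO/dt = k₁m^p + k₂m^q·M − k₃O across all concentrations, where O is oligomer abundance, m is free monomer, and p and q are reaction orders. Fix m and M from the fibril curves. A secondary-dominated fit will fall below a primary product's early counts.
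4. Seed with about 2% fibrils and check that the lag is largely gone. Secondary products should dominate, and primary ones should be scarce.
5. Try a chemically unrelated secondary-nucleation inhibitor. If large bursts persist, blocked secondary nucleation is a poor explanation for their earlier loss.
6. Mix the original inhibitor with preformed aggregates containing both populations, and count each again. Selective loss indicates action after formation, although it does not prove binding or disassembly.

Assign origin when timing, seeding and the inhibitor tests agree. Until then, write that activity was abolished and its origin is unresolved. Support for this approach comes from recombinant Aβ42 in vesicles, so run every check in your own system, and remember that electrically silent oligomers go uncounted.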